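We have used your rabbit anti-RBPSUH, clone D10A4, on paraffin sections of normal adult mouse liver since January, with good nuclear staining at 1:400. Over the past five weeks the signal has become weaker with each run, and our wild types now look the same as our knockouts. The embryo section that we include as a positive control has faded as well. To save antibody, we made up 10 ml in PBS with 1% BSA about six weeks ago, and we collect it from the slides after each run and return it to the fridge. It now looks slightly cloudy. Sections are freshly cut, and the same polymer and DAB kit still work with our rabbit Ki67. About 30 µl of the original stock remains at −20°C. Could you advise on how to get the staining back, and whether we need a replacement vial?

You probably don't need a new vial. The reused dilution has almost certainly deteriorated: cloudiness suggests microbial growth in the BSA, and each collection loses antibody and carries back wash buffer. Your fading embryo control and working Ki67 both fit this.

- Discard the 10 ml. Filtering it or topping it up won't reliably rescue it.
- Briefly spin the stock and add 1 µl to 399 µl of fresh diluent. Replace the PBS/BSA too, in case it was the source.
- Stain embryo, wild-type liver and knockout liver together, keeping everything else unchanged. Nuclear signal should return in the first two.

If staining is still weak, make fresh retrieval buffer, check its pH and heating temperature, and compare 1:100, 1:200 and 1:400, since a strong Ki67 stain can survive marginal retrieval. Should the embryo remain faint after that, replace the vial and send us the lot number and images.

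From now on, dilute only what you need that day and use it once, keeping the stock at −20°C. Your 30 µl makes 12 ml, enough for about 120 sections at 100 µl each, and a hydrophobic pen will stretch it further. Please also repeat the past five weeks' experimental staining on fresh sections, as weak signal in those runs could be mistaken for deletion.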